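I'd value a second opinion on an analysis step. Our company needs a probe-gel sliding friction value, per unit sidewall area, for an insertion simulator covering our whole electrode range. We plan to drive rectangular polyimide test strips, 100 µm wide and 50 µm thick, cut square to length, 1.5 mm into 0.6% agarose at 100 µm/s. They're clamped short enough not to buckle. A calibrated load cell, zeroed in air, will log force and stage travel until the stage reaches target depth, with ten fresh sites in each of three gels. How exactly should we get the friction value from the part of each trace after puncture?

The usual reading is that force after puncture equals a constant cutting force plus friction proportional to buried sidewall area. The slope against depth, divided by the 300 µm perimeter, would then give the shear stress. Zeroing in air doesn't trouble me, since the meniscus contributes at most about 22 µN, roughly constant, and buoyancy is below 0.1 µN. Buckling is already excluded.

But could the force climb with very little sliding friction? A square end may compress gel ahead of it, carry a compacted plug and advance by intermittent fracture. Agarose is brittle and releases water under compression, so the walls may slide through a lubricated crack while the tip bears most of the load. Any growth in tip resistance would then masquerade as friction, though labs' results differ on how much of the slope comes from a blunt tip. In favor of the usual reading, 1.5 mm is fifteen strip widths, enough for the initial indentation transient to fade. That doesn't exclude a growing plug, though, and with friction this low a modest tip drift could dominate the slope. Thirty traces ending at target depth would all share that ambiguity.

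I can't say the tip will dominate, but I am fairly sure these traces alone cannot separate the two. That matters because tip and wall forces scale differently across an electrode range.

I would therefore change the measurement so that the strip passes completely through a gel slab supported over a small hole, and keep logging at 100 µm/s after the tip emerges. Average the force plateau, subtract the wetted baseline, and divide by perimeter times slab thickness, summarizing by gel. Repeat at a second slab thickness, so that the force difference divided by perimeter times thickness difference cancels the meniscus offsets. Use that as the friction value for this cross section and speed, and treat the original slope as apparent insertion resistance unless the two agree.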